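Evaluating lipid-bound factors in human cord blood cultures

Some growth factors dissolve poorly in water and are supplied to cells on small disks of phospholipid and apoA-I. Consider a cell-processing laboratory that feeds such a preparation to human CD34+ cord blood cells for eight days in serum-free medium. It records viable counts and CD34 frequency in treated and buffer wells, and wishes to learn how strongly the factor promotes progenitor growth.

The conventional calculation divides treated yield by buffer yield, which assumes without testing that the disks do nothing. In mouse Lin− Sca-1+ c-Kit+ cultures containing serum and stem cell factor, cargo-free disks can increase both total cells and cells retaining that phenotype, with no detectable β-catenin stabilization. Suppression by HDL in animals or LDL-stimulated cultures is therefore a poor guide to a carrier acting alone.

The mouse evidence is slender, and human cells in serum-free medium may respond in either direction. The laboratory must find out by titrating empty disks over all eight days.

The main experiment requires buffer (B), empty disks (E) and loaded disks (L). The disk groups share lipid composition and lipid and apoA-I doses, while all groups share feeding times and residual detergent levels. Absolute CD34+ number is the viable count multiplied by the CD34+ fraction. For this number and for total cells, E/B measures the carrier and L/E measures the factor's added effect. Comparisons are paired by donor. Since L/B equals their product, it overstates the factor whenever E/B exceeds one.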